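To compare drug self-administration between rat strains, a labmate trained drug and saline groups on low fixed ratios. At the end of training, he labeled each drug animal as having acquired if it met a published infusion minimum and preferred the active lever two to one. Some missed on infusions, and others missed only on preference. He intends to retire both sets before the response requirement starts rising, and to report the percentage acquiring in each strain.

His two sets of failures need different handling. Animals taking substantial drug without a preference may simply have had little need to choose while infusions were easy to earn. Retiring them can overstate the strain difference.

He should define substantial intake as exceeding the upper 95% confidence limit of that strain's concurrent saline mean, because a published minimum ignores his own background responding. Patent animals above it should enter escalation and count as late acquirers if they reach two to one over a preselected window, even as intake falls. He should report both early and final percentages.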